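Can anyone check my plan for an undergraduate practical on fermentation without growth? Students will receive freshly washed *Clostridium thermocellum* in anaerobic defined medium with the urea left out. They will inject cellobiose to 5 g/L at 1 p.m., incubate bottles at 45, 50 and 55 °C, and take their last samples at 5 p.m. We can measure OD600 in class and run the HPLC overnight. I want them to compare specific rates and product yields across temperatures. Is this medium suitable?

Most people would start by leaving out the nitrogen source, and for your class that is a sound choice. It becomes a problem when this organism must keep working for more than about a day. Fermentation then tends to stop with roughly half the sugar unused, possibly for lack of ammonium to activate certain glycolytic enzymes, and the remedy is to keep urea and restrict sulfur. Your students finish in four hours, so use the medium you have planned.

1. Make it with the usual cysteine and sulfate, and check that no stock solution brings in ammonium or yeast extract.
2. Harvest actively growing cells that morning. Wash them without exposure to air and dispense the same density into every bottle.
3. Bring the bottles to temperature before adding sugar, so that warming time does not distort the comparison.
4. Provide replicates and one sugar-free bottle at each temperature. That blank shows how much product comes from the cells' own glycogen.
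5. Have students sample immediately after injection and then hourly. They should read the OD, filter the remainder promptly, and chill it.
6. Quantify cellobiose, glucose, ethanol, acetate and lactate.

On the worksheet, define fermented cellobiose as moles consumed minus half the moles of glucose released. This is useful in a temperature comparison because glucose release tends to be fastest at 55 °C. Yield is moles of product per mole of fermented cellobiose. Specific rate is the amount fermented per liter divided by biomass concentration and time, so give them an OD-to-dry-weight factor. Have every group use the same intervals.

Rehearse it once to confirm that the OD stays nearly flat and that the 45 °C bottles make enough product to measure. If the peaks are small, use a denser suspension.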